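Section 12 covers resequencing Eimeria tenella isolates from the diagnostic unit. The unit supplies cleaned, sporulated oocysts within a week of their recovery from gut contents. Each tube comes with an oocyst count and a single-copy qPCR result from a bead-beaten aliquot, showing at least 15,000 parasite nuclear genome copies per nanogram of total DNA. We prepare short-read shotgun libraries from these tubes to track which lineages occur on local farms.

1. Read the qPCR result. Young preparations dominated by host and bacterial DNA benefit from about five weeks in room-temperature dichromate. However, 15,000 copies of a 53 Mb genome weigh nearly 0.9 ng, so these tubes are already almost pure.
2. Wash and extract on arrival, since aging would gain little. Open the tough walls with 0.5 mm glass beads, initially in three 30-second bursts.
3. Sequence normally, then record the nuclear mapping fraction, because it determines the depth actually achieved.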